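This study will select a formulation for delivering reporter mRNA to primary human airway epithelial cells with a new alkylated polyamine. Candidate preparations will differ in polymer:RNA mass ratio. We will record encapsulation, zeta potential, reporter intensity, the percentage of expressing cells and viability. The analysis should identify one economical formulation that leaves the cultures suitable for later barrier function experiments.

These data arise when polymer and RNA assemble into particles and cells respond to whatever has formed. Encapsulation reports how much RNA is bound, and zeta potential reports surface charge, but neither reports size. In adherent lung cancer lines, low-ratio C14-PEI forms micron-sized aggregates with near-complete encapsulation and a potential around +40 mV. They produce more toxicity and much brighter expression than twice the polymer does. Ranking by economy or brightness can thus favour the more harmful preparation. Our polymer and primary cells require a separate assessment, which will proceed as follows.

1. Before dosing, we will set the minimum acceptable viability and expression for the barrier experiments.

2. We will identify the lowest ratio that binds nearly all the RNA and test it with ratios two and four times as high, at a fixed RNA dose.

3. We will add diameter as a principal measurement, taken after complexation and again in airway culture medium.

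4. We will measure viability and expression alongside medium-only, untreated and polymer-only controls. Viability will be background-corrected and expressed relative to untreated cells. Intensity and percentage positive will be reported separately, since dimmer cultures can still express in nearly every cell.

5. We will plot size, viability and expression against ratio. Larger, more toxic particles at lower ratios will count as detection of the problem, with no claim about its cause.

If that pattern appears, we will raise the ratio first. Acidic mixing will be the fallback, because with C14-PEI it restores size and viability at a greater cost in expression. If every ratio is dispersed, toxicity rises with polymer and polymer alone reproduces it, we will reduce polymer. If all preparations aggregate or harm cells, we will revise mixing conditions or dose and repeat.

We will select the lowest ratio that remains dispersed and meets both preset thresholds.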